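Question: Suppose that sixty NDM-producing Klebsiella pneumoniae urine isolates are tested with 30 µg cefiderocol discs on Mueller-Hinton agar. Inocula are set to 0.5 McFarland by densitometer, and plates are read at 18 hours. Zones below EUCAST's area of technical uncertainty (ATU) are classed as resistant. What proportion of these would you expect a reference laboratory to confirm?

Model answer: A heavy inoculum would shrink the zones, but the densitometer takes care of that.

More important is that a category is being inferred from a surrogate reading. Where samples cluster near a threshold, small effects of the test materials can misclassify many of them in the same direction, even with perfect technique.

For cefiderocol discs and metallo-β-lactamase-producing Enterobacterales, that direction is known to be towards resistance. Borderline susceptibility, disc brand and iron availability in agar are likely contributors. The reference laboratory may confirm only a minority, perhaps a quarter, though this will vary locally. Patients could meanwhile be denied an option.

Even zones below the ATU can therefore be falsely resistant. Every resistant or uncertain result should remain pending until microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth decides it. Inoculate at 5 × 10⁵ CFU/mL, incubate at 35 ± 1°C for 18 ± 2 hours, and report resistance only if the minimum inhibitory concentration exceeds the current breakpoint of 2 mg/L.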